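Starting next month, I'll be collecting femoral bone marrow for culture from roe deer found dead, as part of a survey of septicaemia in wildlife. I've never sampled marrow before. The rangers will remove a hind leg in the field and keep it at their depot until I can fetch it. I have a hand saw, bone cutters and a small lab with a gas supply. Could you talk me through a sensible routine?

Keep the femur intact until you reach the lab, since closed bone delays contamination.

1. Ask rangers to wear gloves, disarticulate at the hip, bag and label the leg, and refrigerate it. Collect within 48 hours, freezing only if longer delays are unavoidable. Suspected anthrax carcasses must stay uncut and be reported.
2. Strip the muscle, wipe the bone with 70% ethanol and let it dry away from the flame.
3. Wearing gloves and eye protection, saw partway through the upper shaft with a sterilised blade, then crack it with cutters, ideally in a safety cabinet.
4. Sear the opening and swab deep marrow.
5. Incubate blood and MacConkey agar at 37 °C for 48 hours, and freeze spare marrow.

Pure, heavy growth supports septicaemia, whereas mixtures suggest decomposition, so record carcass condition. Practise on a butcher's lamb leg first.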